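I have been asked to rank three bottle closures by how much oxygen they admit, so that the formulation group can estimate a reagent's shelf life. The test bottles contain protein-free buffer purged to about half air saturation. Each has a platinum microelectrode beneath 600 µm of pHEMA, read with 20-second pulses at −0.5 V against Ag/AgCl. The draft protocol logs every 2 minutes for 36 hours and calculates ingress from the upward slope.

The shelf life depends on that slope being oxygen. Two minutes may let oxygen diffuse back, but 1,080 pulses under this gel could roughly double the current by themselves. Even a perfect closure would appear leaky. Heavily pulsed sensors also drift apart, so subtracting one blank could leave the ranking wrong.

I need to cap the pulse count. My minimum interval is the gain per pulse times duration, divided by acceptable drift. Allowing 3% gives 0.1 × 2,160 / 3 = 72 minutes, so I will try 90.

The 0.1% gain per pulse is only a loosely supported starting value. I will first run three sensors every 90 minutes and three hourly for 36 hours in thermostatted, air-saturated buffer. Regressing the mean magnitude from each pulse's last 5 seconds against time gives my own value as 100 × slope × interval / initial magnitude.

I will also compare air readings before and after the bottle test. If the closures differ by no more than the remaining drift, I will report the ranking as unresolved.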